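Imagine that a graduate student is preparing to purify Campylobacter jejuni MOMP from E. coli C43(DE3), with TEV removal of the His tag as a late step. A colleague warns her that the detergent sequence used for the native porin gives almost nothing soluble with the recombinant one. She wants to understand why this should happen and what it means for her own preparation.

**1. What exactly goes wrong?**

Following sarkosyl pre-extraction, the recombinant porin will not dissolve in SB3-14, LDAO or octyl-POE, although the native protein remains extractable.

**2. Why does it happen?**

The cause is unsettled, as is the difference between hosts. Sarkosyl might turn extractable MOMP insoluble, or carry off folded MOMP and leave aggregates behind. Neither would mean that everything was misfolded.

**3. What should she do?**

She should omit sarkosyl, because 1% SB3-14 or 5% Elugent extracts total membranes much better. With TEV cleavage ahead, she should choose Elugent.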